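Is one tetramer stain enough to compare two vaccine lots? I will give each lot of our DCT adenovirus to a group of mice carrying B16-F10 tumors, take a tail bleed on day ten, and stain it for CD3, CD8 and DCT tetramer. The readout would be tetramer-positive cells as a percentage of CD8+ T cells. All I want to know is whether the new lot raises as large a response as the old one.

Yes, that is enough. The time to worry is when you count cells from the dissociated melanoma itself. There, tetramer picks up fewer DCT-specific cells than IFN-γ staining, so using it as a denominator flatters cells that are actually impaired, and you need both assays. Your samples are tail bleeds, and blood in this model shows no such shortfall. You don't need to add a peptide stimulation to answer your question. Stain both groups the same way, gate on live CD8+ T cells, and compare the lots by their tetramer-positive percentages.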